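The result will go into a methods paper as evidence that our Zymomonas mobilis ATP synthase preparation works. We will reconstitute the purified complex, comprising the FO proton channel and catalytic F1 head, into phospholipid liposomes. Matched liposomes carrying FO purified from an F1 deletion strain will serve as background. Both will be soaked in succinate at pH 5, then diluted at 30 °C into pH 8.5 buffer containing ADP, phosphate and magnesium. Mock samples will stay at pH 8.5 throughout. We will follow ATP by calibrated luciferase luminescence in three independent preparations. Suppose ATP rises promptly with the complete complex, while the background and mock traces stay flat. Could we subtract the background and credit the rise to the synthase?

A jump from pH 5 to 8.5 spans 3.5 units, and at 30 °C each unit is worth about 60 mV, giving roughly 210 mV, or 20 kJ per mole of protons. With three to four protons per ATP, that supplies 60 to 80 kJ per mole, against perhaps 30 to 40 needed when ATP starts very low. There is ample energy, and trapped succinate provides a proton reservoir. Some synthases also need an electrical potential to turn quickly, but that would cause a weak or absent signal and could not explain away a prompt rise.

Could something else make the ATP? Adenylate kinase converts two ADP molecules into ATP and AMP, and it might copurify with the complete complex while being absent from the FO preparation. The background alone would miss that. However, this enzyme needs no gradient, so it would also work in the complete-complex mock at pH 8.5, and those traces are flat. ATP contaminating the ADP would likewise appear in every sample. Nucleotide carried on F1 amounts to only a few molecules per complex, and acid-released ATP would appear as an initial offset, whereas turnover can build up tens to hundreds per active complex within seconds.

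The jump could also disturb luciferase, which is sensitive to pH and buffer composition. But the FO liposomes bring the same acid, succinate and lipid into the same buffer, so any such effect would show there too. They may leak protons faster through their uncapped channels, yet the liposome interior is typically well under one percent of the assay volume, too little to shift the buffered exterior appreciably. Subtracting their flat trace therefore removes little more than a constant baseline.

Yes, with that pattern in three independent preparations, I would be confident in subtracting the background and crediting the rise to the synthase. The signal requires both the complete complex and the pH jump, which is the evidence your methods paper needs. Go ahead as planned.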